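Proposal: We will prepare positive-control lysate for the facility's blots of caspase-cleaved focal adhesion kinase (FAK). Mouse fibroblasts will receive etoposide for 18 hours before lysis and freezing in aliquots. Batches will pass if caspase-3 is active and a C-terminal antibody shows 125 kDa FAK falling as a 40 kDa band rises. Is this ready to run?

Review: The acceptance test certifies identity by appearance, so anything similar will pass under the expected name. Phage stocks can look uniform by density and microscopy in just this way while containing two different phages.

Here the supposed fragment would be essentially all FAK-related non-kinase (FRNK), and every user would inherit a false standard.

DNA damage induces transcription of this C-terminal protein while FAK is lost independently, so your criteria can all be met without cleavage producing the band. Please hold production and treat cells lacking full-length FAK but retaining FRNK's transcription unit. If the band appears, it is no fragment of FAK. Make the control by digesting purified FAK with caspase-3 instead.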